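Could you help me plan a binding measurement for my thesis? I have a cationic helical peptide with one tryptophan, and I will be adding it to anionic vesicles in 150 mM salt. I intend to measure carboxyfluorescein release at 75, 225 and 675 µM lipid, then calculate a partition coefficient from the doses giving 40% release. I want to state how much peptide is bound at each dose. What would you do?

Measure free peptide after filtering off the vesicles at two or three compositions, with a lipid-free recovery control, and compare leakage and tryptophan estimates under exactly those conditions. For L18W-PGLa on POPE:POPG, leakage coefficients come out up to around eight times higher, which doesn't say who's right. I'd be wary of something similar with yours.

My first stab would be fitting free and bound emission bands. Do it across your doses and all three lipid levels, as the coefficient may wander both ways. Wherever the filtrate disagrees, go with the filtrate.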